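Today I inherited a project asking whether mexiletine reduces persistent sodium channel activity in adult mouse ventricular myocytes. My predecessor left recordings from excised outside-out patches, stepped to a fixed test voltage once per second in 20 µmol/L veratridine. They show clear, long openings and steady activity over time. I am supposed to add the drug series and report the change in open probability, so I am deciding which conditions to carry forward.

The dose of veratridine an experiment needs depends on whether anything amplifies the current before it becomes the readout. An intact, paced myocyte does amplify it. A few open channels lengthen depolarization, sodium builds over successive beats, and the exchanger promotes calcium gain. In that setting I would begin around 20 nmol/L to avoid irreversible overload.

These recordings, however, come from excised patches. I command the voltage and supply the solutions on both sides, and there is no cell interior to overload. I need modified channels often enough to observe them, and a nanomolar dose would probably make them too rare. I will keep 20 µmol/L.

For each patch, I will collect matching sets of sweeps in veratridine, with mexiletine added, and after mexiletine washout. I will subtract leak and capacitive currents, identify openings in a fixed late window, and calculate NPo, the channel number times open probability. Fractional inhibition is 1 − (NPo with mexiletine)/(NPo before mexiletine). Recovery on washout will help me distinguish block from patch rundown.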